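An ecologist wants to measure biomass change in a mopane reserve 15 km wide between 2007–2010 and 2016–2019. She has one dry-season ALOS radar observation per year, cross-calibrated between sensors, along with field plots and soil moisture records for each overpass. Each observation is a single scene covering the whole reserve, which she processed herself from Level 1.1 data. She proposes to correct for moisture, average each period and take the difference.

Radar brightness depends on both wood and water. For pixel p on date t, a simple approximation in decibels is

y(p,t) = f(B(p,t)) + k × (m(t) − m₀) + noise,

where B is biomass, m is soil moisture and m₀ is a reference moisture.

An annual mosaic would complicate this equation. Its paths come from different dates, and the provider's adjustments add an unknown term to each. Moisture regression can then leave stripes, which calls for screening all early–late pairs for outlying path combinations and downweighting the years responsible.

Here, each image is one scene that she processed herself. There are no joins or mosaic adjustments, so the equation stands and her plan follows from it.

Estimate k by regressing backscatter on moisture at stable plots, with a separate intercept for each plot. Subtract k × (m(t) − m₀) from each scene, letting k vary with cover if open plots respond more strongly. Convert to linear power, average each period and apply the biomass calibration. Divide the difference by the interval between mean dates, and check that withheld stable plots show little change.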